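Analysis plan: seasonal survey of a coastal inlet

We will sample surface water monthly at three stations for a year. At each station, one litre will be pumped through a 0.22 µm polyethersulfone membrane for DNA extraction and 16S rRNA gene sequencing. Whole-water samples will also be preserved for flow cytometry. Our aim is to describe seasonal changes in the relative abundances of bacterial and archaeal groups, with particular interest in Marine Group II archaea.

We will collect the filtrate from every sample and recover its cells on a 0.1 µm filter for separate sequencing. About a tenth of coastal prokaryotes commonly pass 0.22 µm, and they are not a random tenth. They are small and enriched in Marine Group II archaea, Pelagibacterales and small Actinobacteriota, so the first membrane alone would tend to underrepresent our main target.

We will measure the passage fraction f as the 0.22 µm filtrate count divided by the whole-water count, using a threshold that includes dim cells. Our planning value is 0.12, but it rests on limited coastal sampling. We will measure it every time, since neither abundance nor environmental conditions reliably predict it, and keep the membrane type and volume constant.

We will report both fractions and approximate each group's overall share as (1 − f) × its retained share + f × its filtrate share. We expect relative abundances to change more than the list of taxa. Some cells pass even 0.1 µm, so we will also count the final filtrate.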